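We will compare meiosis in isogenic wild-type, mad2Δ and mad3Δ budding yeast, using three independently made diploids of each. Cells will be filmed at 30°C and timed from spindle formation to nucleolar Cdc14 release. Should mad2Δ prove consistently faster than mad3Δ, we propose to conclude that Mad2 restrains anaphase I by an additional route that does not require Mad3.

A stray mutation would be the usual objection, but agreement among independent diploids would answer it.

My concern is that one readout is assumed to mean the same thing in every background. Where other states can produce it, the intended state is overcalled. Bile acid conversion is overcalled in short bowel patients' stool in this way, probably because bacteria without the pathway carry similar genes. Here, mad2Δ cells still short of anaphase would be scored as having arrived, so the marker alone could create your additional route.

Both mad2Δ and mad1Δ often release Cdc14 before metaphase I kinetochore splitting, and mad3Δ does not. The reason is unknown. Please score anaphase I by abrupt loss of bulk Rec8-GFP, with Mtw1-tdTomato marking kinetochores. I would expect similarly shortened metaphases in your two mutants. Also time reclustering to splitting separately, because mad2Δ is slow there, and starting at spindle formation may miss that delay.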